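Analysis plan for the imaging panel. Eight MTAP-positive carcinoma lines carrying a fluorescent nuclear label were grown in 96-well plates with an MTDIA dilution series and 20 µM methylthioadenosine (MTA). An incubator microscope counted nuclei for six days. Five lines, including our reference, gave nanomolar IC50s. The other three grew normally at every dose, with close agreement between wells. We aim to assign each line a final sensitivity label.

The three flat lines will be labeled unresolved. Slow responders can reach nanomolar IC50s by day 12, possibly after initially compensating by raising MTAP, so neither frequent imaging nor a responding reference shows that six days suffices. We will treat for at least 12 days with 20 µM MTA, renewing medium and compounds every 48 hours and replating every four days. IC50s will come from split-corrected viable counts relative to MTA-only wells on days 4, 8 and 12, continuing while values fall. Only lines flat throughout will be labeled nonresponsive.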